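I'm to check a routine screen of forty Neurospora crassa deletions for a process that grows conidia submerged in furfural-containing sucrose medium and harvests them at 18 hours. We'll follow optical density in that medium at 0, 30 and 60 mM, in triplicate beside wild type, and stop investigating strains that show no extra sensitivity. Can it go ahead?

One assay will decide which strains get no further attention, which is risky whenever it stands in for growth under other conditions. Some Neurospora deletions look normal in microplates yet are furfural-sensitive on agar, for unknown reasons, so a search for tolerance genes in general could miss them.

This process, though, ends after 18 hours in liquid. Early submerged growth is the very thing we need to know about, and no colony ever has to spread across a surface.

The screen can run as written. I'll read every 15 minutes, subtract blanks and starting absorbance, and score lag and 18-hour inhibition separately. Strains within wild-type variation on both can be set aside.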